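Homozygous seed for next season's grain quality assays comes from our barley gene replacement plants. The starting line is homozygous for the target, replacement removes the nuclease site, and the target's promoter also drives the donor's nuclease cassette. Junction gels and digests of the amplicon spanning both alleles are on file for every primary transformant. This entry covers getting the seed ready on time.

Most people would bulk half-cut plants with correct junctions, but these often carry recombined donor elsewhere or changes that miss the germline.

1. Start with fully resistant plants showing any junction, provided the parental control cuts completely. Losing both sites probably marks the strong cutting that favors replacement.
2. Keep oversized junctions, because true targeting can involve end joining on one side.
3. Before bulking, genotype about twelve selfed offspring each for replacement homozygotes. End joining alone also causes resistance, and this ranking rests on little evidence.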